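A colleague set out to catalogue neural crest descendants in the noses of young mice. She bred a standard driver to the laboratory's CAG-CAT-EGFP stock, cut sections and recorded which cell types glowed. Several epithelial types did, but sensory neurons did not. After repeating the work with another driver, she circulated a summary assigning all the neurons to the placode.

The repeat left the reporter untested, so the summary goes beyond the evidence. Whether driven by Wnt1-Cre or P0-Cre, this stock can show labelled epithelium around blank olfactory neurons. Substituting ROSA26-lacZ in the P0-Cre cross brings a fraction of the neurons into view. Since laboratories have not all obtained the same pattern, she should verify it herself.

The essential revision is to run one driver with both reporters. Each reporter must then meet two conditions before its negatives are believed. It must recombine at the time the driver is active, which for a late driver requires a control Cre acting at that time. It must also remain visible in neurons at the age examined. To establish this, she should use an early ubiquitous Cre and confirm that almost all OMP-positive cells carry label.

She should compare antibody staining for both reporters, with Cre-negative controls, because native GFP may simply be too faint. Counts should cover widely spaced fields in every animal. Until then, the neurons' origin remains unresolved by her data.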